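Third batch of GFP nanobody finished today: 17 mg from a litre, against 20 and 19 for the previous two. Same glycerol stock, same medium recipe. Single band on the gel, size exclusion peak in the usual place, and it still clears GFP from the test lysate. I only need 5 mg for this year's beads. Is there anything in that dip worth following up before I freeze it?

No, 17 mg against 19 and 20 is ordinary batch variation. Small differences in harvest density, lysis or which fractions you pooled easily account for that much, and the gel, size exclusion and GFP binding all say the protein is good.

Go ahead and freeze it. Set aside this year's 5 mg in portions sized for one coupling each, snap freeze those and the rest, and store at minus 80 °C. If you use NHS beads, freezing it in PBS or HEPES saves exchanging out of Tris later.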